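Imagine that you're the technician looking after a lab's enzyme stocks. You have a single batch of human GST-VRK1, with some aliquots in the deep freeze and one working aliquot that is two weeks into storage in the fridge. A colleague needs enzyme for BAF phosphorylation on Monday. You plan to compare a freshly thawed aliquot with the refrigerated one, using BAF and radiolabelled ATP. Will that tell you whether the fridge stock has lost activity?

Run the usual BAF assay, with the fusion just as it is. It measures exactly what your colleague needs to know.

Some of you will want to cut the GST off first, so let's recall when that is called for. You do it before crediting a kinase with a new substrate. GST-VRK1 radiolabels free histone H3, and that labelling becomes undetectable when the tag comes off. But look at what is in our tubes. It's BAF, the established substrate, which VRK1 labels equally well with or without GST. We're assigning nothing new. We are asking whether two portions of one batch still do the same job.

So here is the procedure. First, thaw a frozen aliquot on ice and check the protein concentration of both samples. Dilute them to the same concentration in the same buffer.

Second, make one mixture of BAF, reaction buffer and radiolabelled ATP, and divide it among your tubes. Allow for replicates of each aliquot and for a blank with no enzyme.

Third, add the enzymes, incubate at the same temperature, and stop samples at several matching early times with SDS sample buffer. Take the most care here. If you let the reactions run to completion, a weakened enzyme can catch up with a healthy one, and you'll miss the loss.

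Fourth, run the samples on a gel and image the BAF bands without saturating the detector. Subtract the blank and plot signal against time.

Finally, take the straight part of each plot and divide the slope for the refrigerated aliquot by the slope for the freshly thawed one. That is the fraction of activity retained. If the slopes agree within the scatter of your replicates, hand over the fridge stock. If it has clearly slowed, give your colleague a fresh tube on Monday.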